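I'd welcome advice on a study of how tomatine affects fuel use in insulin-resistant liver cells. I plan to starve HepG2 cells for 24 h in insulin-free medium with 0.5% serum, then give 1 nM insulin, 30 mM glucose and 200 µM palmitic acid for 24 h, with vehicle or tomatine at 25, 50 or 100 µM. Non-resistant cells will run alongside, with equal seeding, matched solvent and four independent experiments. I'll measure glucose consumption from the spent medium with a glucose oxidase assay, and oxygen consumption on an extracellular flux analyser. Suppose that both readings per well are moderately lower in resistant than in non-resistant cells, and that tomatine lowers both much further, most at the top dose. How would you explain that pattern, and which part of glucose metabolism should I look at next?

The likeliest explanation is that tomatine is killing or permeabilizing the cells, so I wouldn't choose a step in glucose metabolism yet. The moderate fall in resistant cells could reflect the model itself, but the further fall probably means fewer intact cells per well.

Tomatine binds membrane cholesterol and disrupts membranes, typically at low micromolar to a few tens of micromolar. Your 25–100 µM for 24 h is at or above that range, with little serum to bind it and cells already stressed by palmitate. Equal seeding doesn't ensure equal survival. A selective respiratory block would usually raise glucose consumption as glycolysis compensates, whereas cell loss lowers both readings, most at the top dose.

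First run roughly 0.1–100 µM under the same conditions, measuring LDH release and counting live cells by dye exclusion. Avoid relying on MTT or ATP, which depend on metabolism. Then repeat both assays at doses that leave membranes intact, normalized to viable cell number. If an effect remains, examine insulin-stimulated Akt phosphorylation, glucose uptake and lactate output.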